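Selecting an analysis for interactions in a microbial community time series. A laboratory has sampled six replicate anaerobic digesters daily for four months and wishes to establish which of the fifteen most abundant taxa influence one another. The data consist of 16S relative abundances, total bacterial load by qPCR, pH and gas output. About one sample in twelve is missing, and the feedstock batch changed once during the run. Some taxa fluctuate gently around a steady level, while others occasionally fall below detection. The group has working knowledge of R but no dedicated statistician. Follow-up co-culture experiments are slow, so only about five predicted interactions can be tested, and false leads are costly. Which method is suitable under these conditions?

Use a regularised generalised Lotka-Volterra regression, pooled across digesters, and rank interactions by stability. It gives signed, testable predictions and runs in glmnet.

1. Multiply relative abundances by qPCR load, because proportions alone create false interactions.

2. Use only consecutive-day pairs, leaving roughly 600, since interpolation invents dynamics. Set occasional non-detects to half the detection limit.

3. Regress each taxon's daily change in log abundance on all fifteen abundances from the earlier day. Include digester, feedstock batch and earlier pH, leaving these and the self term unpenalised. Omit gas output, which is mainly a consequence.

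4. Fit an elastic net with alpha 0.5 and lambda.1se, holding out one digester per fold. Check that it beats a model without between-taxon terms.

5. Refit on about 500 bootstrap samples of week-long blocks. Shortlist edges selected with the same sign in at least 80%.

6. Test the five strongest culturable pairs that hold under both feedstocks and with non-detects excluded, favouring plausible mechanisms such as hydrogen transfer. Distrust a taxon that appears to affect everything, since shared qPCR error can cause this.

If measurement noise dominates, use MARSS on fewer taxa, as it handles observation error and gaps. If nothing beats the baseline, a substrate pulse with dense sampling is a better investment than co-cultures.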